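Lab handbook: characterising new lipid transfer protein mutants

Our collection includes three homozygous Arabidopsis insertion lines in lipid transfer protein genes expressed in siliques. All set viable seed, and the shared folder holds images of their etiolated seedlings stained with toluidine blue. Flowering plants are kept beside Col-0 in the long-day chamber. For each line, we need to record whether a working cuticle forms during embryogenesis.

1. Base the verdict on dissected embryos that are full-sized but not yet drying. The seedling images may show damage acquired after germination.
2. Fix the harvest age by staining a Col-0 time course. Normal embryos remain permeable well after the cuticle looks complete at heart stage, and only tighten gradually from about mid torpedo.
3. Tag opening flowers, harvest all lines together, and verify their stages, because a slow line can mimic a leaky one. Add a known leaky-embryo control if available.
4. Free the embryos with fine forceps and load only unhurt ones into baskets, since wounds admit dye.
5. Immerse for one minute in 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20. Remove loose dye with five generous tap-water rinses.
6. Photograph beside undyed controls, and score frequency and extent, listing misshapen embryos separately. Count plenty, as only about half may show a real defect.
7. Record an embryonic defect when a line stains and Col-0 stays mostly clear. Blue Col-0 means that age and handling need rechecking.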